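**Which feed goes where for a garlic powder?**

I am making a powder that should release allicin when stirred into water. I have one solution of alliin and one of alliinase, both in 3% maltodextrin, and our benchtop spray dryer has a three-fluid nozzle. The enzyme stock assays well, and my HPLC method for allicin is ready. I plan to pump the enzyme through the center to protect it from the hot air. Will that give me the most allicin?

**Best answer:** Swap them, so that alliin enters the inner channel and alliinase the outer. Alliinase survives mild drying in maltodextrin well. The bigger danger is making allicin during drying and losing it. The likely reason is that small alliin molecules diffuse into the core, where enzyme would stay wet and active longest. Fed outside, the bulky enzyme collects at the surface, which solidifies first. Expect your plan to cost a fifth or more of the yield. The evidence is narrow, so try both arrangements and measure allicin an hour after dissolving each powder.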